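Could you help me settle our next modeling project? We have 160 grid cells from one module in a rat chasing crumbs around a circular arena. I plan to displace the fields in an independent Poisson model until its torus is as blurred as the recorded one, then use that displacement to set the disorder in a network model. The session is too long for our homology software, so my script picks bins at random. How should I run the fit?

First establish whether there is any blur to explain. Random bins badly weaken a recorded torus and flatter a Poisson one, so your fit could turn a sampling effect into exaggerated disorder. Using only high-activity bins tilts the comparison the other way.

1. At each displacement, add a control in which all rates share one multiplier. Use a rectified sum of cosines with mean one, taking frequencies from your spike spectra.

2. Give the recording and both models two subsets of movement bins each: 15,000 random bins and the 15,000 with the greatest mean activity.

3. Reduce each to six principal components and 1,200 density-selected points, then compute homology through H2.

4. Compare how clearly two H1 bars and one H2 bar stand out against shuffles, and confirm that they overlap. Use about 20 repeats.

5. Report the fit under both rules. The oscillating control should respond to selection as your recording does.

Pass a displacement to the network only if it holds under both rules. Otherwise, it partly measures your choice of bins.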